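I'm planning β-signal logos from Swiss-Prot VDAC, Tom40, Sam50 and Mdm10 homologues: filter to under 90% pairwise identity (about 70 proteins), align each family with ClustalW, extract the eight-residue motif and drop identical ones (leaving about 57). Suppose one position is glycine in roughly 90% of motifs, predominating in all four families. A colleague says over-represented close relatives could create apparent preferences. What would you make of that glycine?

Your colleague's concern is reasonable in principle, because a logo counts every sequence as an independent observation. A 90% identity cutoff still admits fairly close relatives, and Swiss-Prot leans towards well-studied animals, fungi and plants, so your 57 motifs represent fewer than 57 independent samples. That could easily inflate a modest preference, particularly one contributed by a large group of VDACs.

To create this glycine, though, the bias would have to act in all four families at once. An oversampled clade can dominate its own family and the pooled count, but it cannot make glycine predominate in the other three. VDAC, Tom40, Sam50 and Mdm10 diverged long ago and share little overall sequence identity, so even giving each family a single vote returns glycine. Roughly 51 of your 57 motifs have it, against about four expected from background composition. Dropping identical motifs also tends to understate conservation, since it removes repeated consensus sequences while retaining variants.

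The other thing I would consider is whether extraction puts the glycine there. If you chose each window by searching for a glycine-containing pattern, the result would be circular. Taking the corresponding last-strand segment from full-length family alignments largely avoids that, and occasional ClustalW misalignments would more likely blur a conserved column than create one.

I would read the glycine as a real, conserved feature of the β-signal, consistent with its position in the familiar polar-x-Gly-x-x-hydrophobic-x-hydrophobic pattern. Go ahead with the logos, and show the four families beside the pooled version, since that answers your colleague directly. Treat 90% as a description of this dataset, and be more cautious about weaker preferences confined to one family. The conservation points to a functional or structural constraint, although distinguishing SAM recognition from strand packing or folding would take mutagenesis.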